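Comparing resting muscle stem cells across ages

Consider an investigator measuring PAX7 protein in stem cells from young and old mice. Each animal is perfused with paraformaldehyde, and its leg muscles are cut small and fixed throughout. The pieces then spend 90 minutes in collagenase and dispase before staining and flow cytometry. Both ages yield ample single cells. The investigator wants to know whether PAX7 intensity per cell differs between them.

The comparison can proceed with the existing preparation. Long digestion is a concern when muscle stem cells enter the enzymes alive. They respond by activating p38 and JNK, their PAX7 falls, and their survival and potency suffer. Live cells intended for grafting therefore need brief digestion and inhibition of both kinases from harvest.

Here the muscle was fixed before it met the enzymes. Fixed cells cannot mount a signalling response, so inhibitors would have nothing to prevent, and cutting the incubation short might only release fewer cells.

Process both ages together with identical fixation, digestion, permeabilisation and antibody conditions. Exclude debris and doublets, identify the stem cells with markers validated for fixed material, and set the PAX7 boundary using a fluorescence-minus-one control. Include unstained samples from each age, because autofluorescence can increase in old tissue. Acquire everything at the same instrument settings, calculate the median PAX7 intensity for each mouse, and compare the groups with the animal as the unit of replication.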